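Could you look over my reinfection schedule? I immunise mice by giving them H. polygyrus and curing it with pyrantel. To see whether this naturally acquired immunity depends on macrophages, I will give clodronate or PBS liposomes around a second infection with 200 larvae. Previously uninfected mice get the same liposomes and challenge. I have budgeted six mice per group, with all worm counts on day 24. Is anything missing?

First, run a small survival pilot in depleted mice, including immune challenged, naive challenged and uninfected animals. Larvae rupture out of the gut wall around days 7–9, and hosts short of monocytes or macrophages can die with haemorrhage. Vaccination spares CCR2 knockouts, but with clodronate you could lose over half even of vaccinated mice. The evidence is sparse and may not transfer to infection-induced immunity. Your uninfected animals will reveal harm from clodronate itself.

Fix humane endpoints in advance. During days 6–10, watch for weight loss, pallor, hunching and bloody faeces, and inspect casualties for bleeding.

If losses occur, collect depleted mice and matched comparators on days 5–6 for larval counts and confirmation of intestinal depletion. This will not measure expulsion. A lower dose throughout needs its own pilot.

For day 24, estimate the burden difference between immune depleted and immune PBS mice, with a confidence interval. Naive PBS mice verify the challenge, so you do not depend on the naive depleted group. Present survival too, and flag counts from scarce survivors as potentially biased.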